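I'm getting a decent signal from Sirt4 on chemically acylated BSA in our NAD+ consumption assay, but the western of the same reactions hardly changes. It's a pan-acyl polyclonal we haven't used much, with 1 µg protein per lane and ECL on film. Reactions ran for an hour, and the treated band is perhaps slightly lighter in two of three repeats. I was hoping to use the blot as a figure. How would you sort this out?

I'd suspect a saturated blot first, since 1 µg of heavily acylated BSA is a lot for film. Rerun your existing reactions at 10, 30 and 100 ng beside a twofold dilution series of untreated substrate, preferably on a digital imager. Include unmodified BSA to check antibody specificity.

Next, Sirt4 may remove only a small fraction of the many acyl groups. Divide background-corrected NAD+ consumed by BSA concentration for an upper limit: one group lost out of twenty won't show. If so, acylate more lightly and use more enzyme for two to four hours.

If the band still holds, check that NAD+ consumption disappears with unmodified BSA or inactive Sirt4. Even then, quantify deacylation by mass spectrometry and compare it with NAD+ consumed. Hydroxymethylglutaryl (HMG) peptides can make Sirt4 hydrolyze NAD+ while staying modified, and your BSA might too if it carries HMG. A singly acylated peptide followed by LC-MS may make the better figure.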